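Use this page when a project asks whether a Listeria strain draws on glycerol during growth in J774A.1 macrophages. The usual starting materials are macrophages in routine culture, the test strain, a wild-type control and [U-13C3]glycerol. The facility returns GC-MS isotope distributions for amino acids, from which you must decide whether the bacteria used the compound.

These distributions arise when glycerol enters the macrophage, reaches the bacteria and is converted into amino acids that end up in protein. A failure anywhere along that route gives unlabelled bacteria, so the medium must allow delivery.

1. Raise the macrophages in normal glucose-containing medium, because extended culture on glycerol damages them.
2. Wash at infection and change to glucose-free RPMI supplemented with 20 mM [U-13C3]glycerol and 2 mM glutamine. This is the critical step. Do not leave a little glucose as a safeguard, since 2.5 mM can be enough to erase labelling in both partners while the cells thrive.
3. Exclude glucose from all subsequent changes. Dialysed serum should reduce carry-over, although this precaution is untested.
4. Collect after roughly six hours, because brevity is what protects the host. Check viability and bacterial counts against a glucose-fed infection.
5. Measure bacterial and host protein separately, so that the host can report on delivery.
6. Correct for natural abundance and compute percentage 13C excess as 100 × Σ(i × fᵢ)/n. Here fᵢ is the fraction of molecules carrying i labelled carbons out of n.
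7. Compare the fractions. Expect around a tenth of the carbon in wild-type alanine to be labelled, several times the host level. Look for triply labelled aspartate, because Listeria makes its own aspartate but can import alanine. A control unable to catabolise glycerol should lose most of its label, confirming direct use.
8. Treat two blank fractions as uninformative, and repeat without glucose beside the wild type. A blank test strain suggests a real difference only when host and wild type are labelled.

The glucose effect has limited support and no established mechanism or threshold, so try other cell lines with and without glucose. The assay also misses unlabelled host-derived glycerol and may overstate glycerol's role in glucose-fed cells.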